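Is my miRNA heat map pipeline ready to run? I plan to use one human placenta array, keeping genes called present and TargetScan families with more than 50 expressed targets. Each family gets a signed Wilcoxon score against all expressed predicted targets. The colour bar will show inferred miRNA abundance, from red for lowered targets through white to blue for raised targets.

Your colour bar treats the two sides of zero as equally meaningful, although the thing you want to display acts by subtraction. Evidence of that kind fades out as the cause gets weaker. After it has faded, a tenfold further drop may be invisible, and an apparent overshoot can come from comparing items that were never alike.

On your map, white probably already includes many miRNAs too rare to have a measurable effect. Blue target sets tend to have longer, GC-poorer 3′UTRs, so their colour may say something about those genes. Readers would nevertheless take white as moderate and deep blue as nearly absent. You may even spot miRNAs typical of other organs in the blue zone, which makes the picture persuasive without making that group scarcer overall.

Keep your filters, but change the scoring and legend. Within one profile, lowered targets suggest an abundant miRNA, while raised targets imply no detectably lower abundance than unshifted ones. Run one-sided Wilcoxon and Welch tests for lowering on log expression, and calculate each family's ratio of targets below to targets above the background median. Colour a family red if at least two methods support it, using p < 0.1 and a similar number of top-ranked ratios. Label red "candidate active miRNA", and make everything else a single grey labelled "no detected repression".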